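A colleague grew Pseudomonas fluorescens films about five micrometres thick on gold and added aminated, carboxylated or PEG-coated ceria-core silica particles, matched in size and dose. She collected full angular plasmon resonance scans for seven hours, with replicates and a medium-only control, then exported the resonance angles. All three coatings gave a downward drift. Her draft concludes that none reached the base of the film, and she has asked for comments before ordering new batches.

That conclusion could throw away a coating that works. Loosening at the base of a biofilm can drive the angle down for about eight hours even as particles arrive, so these traces cannot separate success from failure.

The more useful measurement is already in her files. Particles near the gold scatter or absorb light and lift the floor of the dip. She should reopen the scans without normalising them individually, fit each minimum locally, and extract its reflectivity R. She should then subtract the value at injection, remove the control's change over the same interval, and plot the resulting ΔR against time. The best candidate has the largest, fastest sustained rise beyond control and replicate scatter, whatever its angle does.

The waveguide feature is a poor fallback, as it may fade completely at this thickness. A repeat lasting 24–48 hours could show whether the angle eventually exceeds baseline. She should also locate the particles by confocal microscopy, since restructuring can make dips shallower and the approach rests on narrow evidence.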